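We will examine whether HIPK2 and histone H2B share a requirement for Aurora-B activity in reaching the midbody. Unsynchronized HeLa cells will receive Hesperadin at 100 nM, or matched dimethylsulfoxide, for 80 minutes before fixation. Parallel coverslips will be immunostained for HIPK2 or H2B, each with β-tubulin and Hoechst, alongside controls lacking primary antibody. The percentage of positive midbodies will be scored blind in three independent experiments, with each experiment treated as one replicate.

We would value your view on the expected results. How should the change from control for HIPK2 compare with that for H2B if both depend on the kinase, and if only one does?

The score is the fraction of recognisable midbodies carrying each protein, so anything that changes either the stain or the midbodies available matters. Matched solvent covers the effects of dimethylsulfoxide, shared fixation should affect both arms alike, and omitting primary antibody reveals secondary background.

Hesperadin can inhibit other kinases. To mislead here, one of them would have to be substantially inhibited in cells at 100 nM and also control these proteins' localization within 80 minutes. This is an ordinary cellular dose for Aurora-B, which itself sits at the midbody, so off-target action is much the less likely explanation. A structurally unrelated inhibitor would strengthen the attribution.

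Aurora-B inhibition also disrupts furrowing and can hasten abscission, so treated coverslips will carry fewer midbodies, many formed before treatment. Scoring per tubulin-defined midbody handles the lower number, and the short exposure, comparable to a bridge's lifetime, should leave some to score. It does mean that the assay reflects retention as well as arrival, and that protein stably loaded beforehand could soften a decline. Comparing bridges of similar maturity limits any effect of age.

Finally, the drug causes segregation errors that can leave H2B-containing chromatin in the bridge. This could mask a loss of H2B, but such cases should be a minority among midbodies formed before treatment, and Hoechst allows DNA-positive bridges to be counted separately.

If both proteins depend on Aurora-B, both percentages should fall relative to their own controls, although not necessarily equally, since turnover and antibody sensitivity differ. If only one does, its percentage should fall while the other stays near control, which would also argue against general midbody collapse. The two changes should be compared directly within each experiment. A shared fall would support a common requirement without showing that one protein recruits the other, while an unchanged score would show independence from continuing kinase activity over this window.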